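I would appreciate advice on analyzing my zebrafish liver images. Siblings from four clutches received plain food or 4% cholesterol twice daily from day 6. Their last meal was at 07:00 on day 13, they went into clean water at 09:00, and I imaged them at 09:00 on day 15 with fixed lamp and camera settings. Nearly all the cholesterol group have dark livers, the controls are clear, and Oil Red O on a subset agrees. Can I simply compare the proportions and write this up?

Yes, go ahead with that comparison. Dark-liver counts underestimate the response when larvae are scored while still feeding or only a day afterward, because opacity takes about two days without food to become consistent. Your larvae had already spent 48 hours in clean water, so that concern does not apply.

1. Tabulate dark and total larvae for each diet in each clutch, ideally scoring with the labels hidden.
2. Calculate the difference in dark fraction between diets within each clutch. Present those differences with their mean and a confidence interval, treating clutches as the replicates.
3. For a continuous measure, divide each liver's mean gray value by that of the muscle beside it. Darker livers give smaller numbers.
4. Show representative images alongside the staining.

Your clear controls argue against starvation alone as the explanation, and the stain supports reading the darkness as lipid. Write it up as fasting-associated steatosis in cholesterol-fed larvae after about 48 hours without food. Leave lipid identity, inflammation and fibrosis open, since opacity establishes none of them.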